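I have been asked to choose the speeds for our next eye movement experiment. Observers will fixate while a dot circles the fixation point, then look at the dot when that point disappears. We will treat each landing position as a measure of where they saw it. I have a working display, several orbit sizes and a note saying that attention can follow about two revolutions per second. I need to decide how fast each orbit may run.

First I must decide the lowest saccade gain I can accept, meaning amplitude divided by orbit radius, and derive the speeds from that. The attention figure is far too generous. Saccades land inside the orbit while the dot is still easy to follow, apparently because of how they are programmed, and I could mistake that for perception.

Gain is roughly 0.39 + 0.56 exp(−0.010v), where v is speed along the path in degrees per second. For a minimum gain g, my ceiling is therefore −100 ln[(g − 0.39)/0.56]. I can live with 0.85, which allows about 20°/s. Dividing by 2πR, with radius R in degrees, gives revolutions per second, so doubling the radius halves the permitted rate. If all orbits must share a rate, the largest decides.

These constants are provisional, as is the scaling with linear speed. I will pilot stationary dots and speeds either side of each ceiling, blanking the dot at saccade onset and keeping short saccades. Then I will refit and see whether radius still matters.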